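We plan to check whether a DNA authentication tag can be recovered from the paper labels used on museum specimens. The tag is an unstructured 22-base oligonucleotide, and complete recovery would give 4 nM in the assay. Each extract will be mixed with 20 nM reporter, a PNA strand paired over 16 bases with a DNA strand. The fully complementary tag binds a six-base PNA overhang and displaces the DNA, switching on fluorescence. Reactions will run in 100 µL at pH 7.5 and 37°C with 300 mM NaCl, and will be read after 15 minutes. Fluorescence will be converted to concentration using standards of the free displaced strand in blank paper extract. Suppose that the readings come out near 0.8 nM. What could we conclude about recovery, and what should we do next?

Does 0.8 nM mean 20% recovery? The ratio is 0.8/4 = 0.2, but the standards measure released strand. That equals the tag concentration only if essentially every tag has displaced one strand by the reading.

Could the reporter run out, or the extract quench the signal? The reporter is in 20/4 = fivefold excess, and standards in blank extract account for quenching. An unstructured tag should be accessible, and six extra base pairs should strongly favour displacement at equilibrium.

Is 15 minutes enough, though? With reporter roughly constant, the exponent governing completion is the rate constant multiplied by 20 nM × 900 s, or 1.8 × 10⁻⁵ M·s. If I assume 10⁶ per molar per second, typical of a good DNA toehold, the exponent is 18 and the reaction finishes. At 10⁴, it is 0.18, giving 1 − exp(−0.18), or about 16% conversion. Complete recovery would then read about 0.16 × 4 = 0.64 nM, close to the supposed result.

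Can I exclude the slower rate? I cannot. PNA binds DNA tightly, which helps the toehold, but the tag must still exchange sixteen stable PNA–DNA pairs, and rates for all-DNA reporters need not transfer. Warmth and salt do not guarantee completion, and the free-strand standards bypass this step entirely. Slow displacement is therefore a risk that the stated facts leave open.

What would I conclude? Provided reporter-only blanks are low, recovery is at least about 20% and could be complete. I am confident of that ambiguity, but unsure which explanation will win.

Next, I would spike intact tag into blank extract at several concentrations up to 4 nM and follow these alongside the samples until they plateau. If the 4 nM spike also reads near 0.8 nM at 15 minutes, recovery is essentially complete. If it reads near 4 nM, the loss is real.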